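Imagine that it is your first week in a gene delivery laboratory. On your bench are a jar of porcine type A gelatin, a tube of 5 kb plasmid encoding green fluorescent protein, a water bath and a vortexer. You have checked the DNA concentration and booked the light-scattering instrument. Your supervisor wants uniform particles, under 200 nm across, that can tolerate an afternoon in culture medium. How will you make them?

Most people dissolve the gelatin hot and add the DNA straight away, reasoning that loose, flexible chains will wrap it tightly. Unfortunately, mixing at 55 °C gives particles about twice as large, or more, with a much wider spread of sizes. Compact packing may need gelatin's helices, which are lost above roughly 40 °C, although that explanation is unproven.

So here is the step to underline. Dissolve at 55 °C, then bring both solutions to 37 °C before they touch. Even room temperature beats hot mixing, and we are less sure how much 37 improves on 23.

Work in purified water near pH 6, without added salt. Make the plasmid 100 µg/mL, and multiply that by your mass ratio to get the gelatin concentration. For 40:1, you need 4 mg/mL. Add the DNA to an equal volume of gelatin and vortex flat out for one minute.

Do this across ratios from 20:1 to 100:1, recording diameter, polydispersity and zeta potential. Where the charge crosses zero, expect clumps. Pick a ratio a little to either side, looking for 150–200 nm and polydispersity of about 0.2. Never split the difference between two good ratios, because you could land on neutrality.

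Now that the particles exist, heat becomes useful. Give them 30 minutes at 55 °C and 5 minutes at 0 °C, four times over. We think this gels the complexes, and it requires no crosslinker that might bond to your DNA. To see whether it worked, count cycled and uncycled particles by nanoparticle tracking before and after four hours in medium at 37 °C. Expect substantial losses in both, but several times more survivors with cycling.

All of this rests on a narrow range of materials and ratios. Screen temperature and ratio again for a new gelatin or buffer, and do not assume it carries over to desolvation or salt-driven preparations.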